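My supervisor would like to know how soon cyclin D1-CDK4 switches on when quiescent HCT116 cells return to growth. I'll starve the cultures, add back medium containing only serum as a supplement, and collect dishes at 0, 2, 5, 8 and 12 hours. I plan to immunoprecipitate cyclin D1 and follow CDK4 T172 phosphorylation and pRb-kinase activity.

Is one antibody enough? It wouldn't be if I were judging palbociclib. In restimulated HCT116 K7AS cells, that drug lowers phosphorylation and activity in p21 precipitates while leaving them in cyclin D1 precipitates, so the latter can hide its effect. My dishes receive only serum, however, and cyclin D1-bound CDK4 is exactly the pool I've been asked about.

I'll use equal amounts of lysate protein at each time, keep everything cold with phosphatase inhibitors, and include a nonspecific IgG control. I'll divide each precipitate between a kinase reaction in its linear range and blots for cyclin D1, total CDK4 and T172 phosphorylation. Since serum also raises cyclin D1 abundance, I'll plot activity both per unit of lysate and per unit of recovered CDK4. That will help distinguish having more complex from having more active complex.

I'll go ahead with the cyclin D1 pull-down alone, repeat the series independently, and report the first time point at which activity consistently exceeds the starved level.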